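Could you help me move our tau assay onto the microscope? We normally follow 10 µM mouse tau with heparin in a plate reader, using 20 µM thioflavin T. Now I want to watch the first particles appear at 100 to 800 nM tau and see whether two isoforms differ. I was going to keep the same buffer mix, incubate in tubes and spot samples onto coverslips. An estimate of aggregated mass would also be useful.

The most important change is to cut the thioflavin T to a starting value of 1 µM. Your current mix would put 200 dye molecules in solution for each tau at the bottom of your range. Dye can alter assembly: dilute full-length p53 is inhibited by 10 µM, yet can be imaged essentially undisturbed at 1 µM. That guidance rests on one protein with mostly amorphous aggregates, so tau needs its own check.

1. Filter the dye stock, then determine its concentration by absorbance. Use the same final level for both isoforms across your range.

2. At the lowest tau concentration that measurably aggregates, run reactions containing 0, 0.5, 1, 5 and 10 µM dye. When they finish, adjust all to 10 µM, since unequal staining could conceal inhibition. Compare particle numbers, areas and intensities. Proceed with the smallest dose that is visible live and reproduces the reaction grown without dye.

3. If spots are faint, work on the images first. Average around 50 exposures of 50 ms and locate particles with a bandpass filter. For each particle, sum (I − B)/B across its pixels, with I the pixel intensity and B the background.

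4. Skip the tubes, because sticky aggregates get left behind. Incubate 30 µL droplets in a sealed, humidified glass-bottomed chamber, clear of its walls, and return to the same fields.

5. Let a pilot run for up to 72 hours before fixing the schedule. The most dilute reactions may need a day or longer.

6. For mass, measure the tau still in solution and subtract it from the starting concentration, then relate fluorescence to that difference. Spots appearing below the solubility limit could be soluble oligomers, so keep them out of fits to mature aggregates.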